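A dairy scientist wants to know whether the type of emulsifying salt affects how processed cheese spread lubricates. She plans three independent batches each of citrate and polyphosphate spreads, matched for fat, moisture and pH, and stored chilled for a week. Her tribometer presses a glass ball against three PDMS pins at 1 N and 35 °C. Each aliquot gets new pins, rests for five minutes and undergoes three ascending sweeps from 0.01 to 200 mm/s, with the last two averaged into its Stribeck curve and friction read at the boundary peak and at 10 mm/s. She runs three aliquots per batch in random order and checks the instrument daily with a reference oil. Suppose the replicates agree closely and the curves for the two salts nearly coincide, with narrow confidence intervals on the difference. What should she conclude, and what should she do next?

Close agreement would show that the measurement is repeatable, but its meaning depends on what is in the contact when friction is recorded. Instrument drift is an unlikely explanation given the daily oil check and random order. New pins exclude carryover, and independent batches with matched composition make a chance cancellation of effects improbable. Narrow intervals, provided they are calculated across batches, also argue against simple lack of power.

The more serious risk lies in averaging only the second and third sweeps. By then, each aliquot has already been sheared at up to 200 mm/s, at a temperature where milk fat is mostly liquid. Emulsifying salts act largely through casein hydration, the protein network and the size and stability of fat droplets, all of which that first sweep could disrupt. Released fat readily wets hydrophobic PDMS, so later sweeps may mainly measure a film of milk fat. Two spreads with the same fat would then give nearly identical, highly reproducible curves even if they lubricated differently when intact. This is plausible rather than certain, and the reference oil check could not detect it.

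The discarded first sweep is the most relevant evidence, because it passes through the boundary region and 10 mm/s before the harshest shearing. It is also closer to eating, in which a spread is worked only briefly. It may be noisier and include running-in of the new pins, but that should affect both salts similarly.

She should conclude only that the spreads lubricate alike after shearing under these conditions. Her next step is to compare the first sweeps separately, using batch as the replicate, before making any more cheese. If the salts differ there and then converge, the averaging concealed an effect. If the first sweeps also coincide within narrow limits, she can reasonably report no meaningful effect of salt type in this test.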